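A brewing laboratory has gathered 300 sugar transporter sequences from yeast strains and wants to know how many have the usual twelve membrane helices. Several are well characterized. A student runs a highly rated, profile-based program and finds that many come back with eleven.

**Does the program's rating make eleven believable?**

No. Similar sequences can repeat one mistake, whatever the general score, use of profiles or familiarity of the fold.

**What should the student do?**

The student should score several algorithms on known members of each large subfamily, report curated counts or a consensus constrained by experimental topology, and inspect any remaining elevens.

**Could another laboratory's ranking replace that test?**

No. Rankings conflict between laboratories even for GPCRs, where this advice originates. Whether it holds in yeast needs checking with the student's own sequences and pipeline.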